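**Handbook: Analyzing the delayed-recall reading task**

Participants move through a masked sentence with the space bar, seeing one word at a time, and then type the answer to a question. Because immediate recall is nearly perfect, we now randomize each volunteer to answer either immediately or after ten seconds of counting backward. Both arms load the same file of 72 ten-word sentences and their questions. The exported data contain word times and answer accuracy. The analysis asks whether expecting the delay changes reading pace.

1. Note what was changed to make recall harder. Adding words can substantially speed reading throughout a sentence, which makes a shorter-sentence group a poor baseline. These arms read the same ten-word sentences, so that problem does not arise and they can be compared directly.
2. Apply the standard exclusions equally to both arms, so that cleaning does not create a difference.
3. Code immediate recall as −0.5 and delayed recall as +0.5, and standardize trial. The arm coefficient will then describe the middle of the session.
4. Fit log(RT) ~ arm * trial + (1 | participant) + (1 | item), with random slopes where supported, because readers and sentences both contribute repeated observations.
5. Transform the arm coefficient b using 100 × (exp(b) − 1), since percentages are easier to interpret than log units.
6. Analyze correct answers with a logistic mixed model to confirm that the delay lowered accuracy.
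7. Report the timing difference and its interval as the effect of the recall procedure. Randomization with identical materials supports that interpretation without another control group.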